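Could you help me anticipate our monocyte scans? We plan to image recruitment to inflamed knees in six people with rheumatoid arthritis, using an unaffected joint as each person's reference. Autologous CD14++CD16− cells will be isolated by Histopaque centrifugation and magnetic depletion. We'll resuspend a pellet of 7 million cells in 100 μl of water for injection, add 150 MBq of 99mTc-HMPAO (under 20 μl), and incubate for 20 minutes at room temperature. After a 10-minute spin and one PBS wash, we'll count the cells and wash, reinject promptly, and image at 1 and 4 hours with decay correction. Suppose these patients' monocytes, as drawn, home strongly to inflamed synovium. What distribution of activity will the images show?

Let's follow the cells from the blood draw to the syringe, because the scan assumes they still behave like circulating monocytes. We might worry that the label impairs migration. Roughly 20 Bq offered per cell is a substantial load, but HMPAO-labelled leukocytes generally retain useful migration over a few hours, so that alone would probably not erase strong homing.

The labelling medium matters much more. Water for injection contains no salt. Even if we add a full 20 μl of isotonic tracer and a few microlitres of pellet, we reach only roughly 50 to 60 mOsm/kg, against a physiological 290. Monocytes swell within seconds, and after 20 minutes most will be lysed or badly damaged. PBS afterwards cannot repair them. We will probably see poor labelling yield, with much of the activity in the supernatant and wash, but pelleted debris can still carry counts, so radioactivity in the pellet does not establish viability.

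Would the reference joint rescue the comparison? Both joints receive the same damaged preparation, but the inflamed knee has more blood flow, more blood volume and leakier vessels. Released soluble technetium species can therefore give it a modest excess without any cell recruitment. The ratio does not cancel that difference, and decay correction does not affect it.

We should therefore expect mainly liver and spleen activity from damaged cells and debris, some early lung trapping of clumps, and kidney and bladder activity from released label, with some bowel activity by 4 hours. The knees will show little specific accumulation, perhaps only a faint blush on the inflamed side, despite the patients' strong native homing. Before injecting anyone, we should replace the water with isotonic saline or plasma, then confirm intact cell recovery, viability, label retention and chemotaxis in a trial preparation.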